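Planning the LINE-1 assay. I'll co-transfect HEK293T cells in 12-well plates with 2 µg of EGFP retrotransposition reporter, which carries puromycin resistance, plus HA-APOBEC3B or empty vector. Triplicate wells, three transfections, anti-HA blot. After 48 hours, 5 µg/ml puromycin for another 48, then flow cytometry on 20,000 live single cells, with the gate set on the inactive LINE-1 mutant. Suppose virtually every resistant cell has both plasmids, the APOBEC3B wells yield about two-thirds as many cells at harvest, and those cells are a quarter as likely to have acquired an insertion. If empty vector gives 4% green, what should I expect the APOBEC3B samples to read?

I follow the reporter from plasmid to green cell. It must be transcribed, spliced, reverse transcribed and integrated before EGFP appears, so unused plasmid stays dark. Puromycin then removes untransfected cells, and virtually every survivor has both plasmids, leaving no appreciable population that escapes APOBEC3B.

Next I ask where the missing third of the cells went. APOBEC3B could have killed them or slowed their division, and I wonder whether that lowers the green fraction by itself. The cytometer, though, reports green cells as a share of 20,000 live singlets, so a general loss shrinks numerator and denominator together. Preferential loss of cells with insertions could matter mechanistically, but the fourfold reduction is specified for the cells actually harvested, so any such loss is already included.

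At the last step, some insertions will be too recent or too poorly expressed to score. That also applies to the 4% control, and I see no reason for a large difference between the arms. The inactive mutant gate should keep background well below 1%.

I expect the APOBEC3B samples to read about 1% green, or 25% of control: roughly 200 green events per 20,000, against 800 with empty vector. The two-thirds yield needs no correction.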